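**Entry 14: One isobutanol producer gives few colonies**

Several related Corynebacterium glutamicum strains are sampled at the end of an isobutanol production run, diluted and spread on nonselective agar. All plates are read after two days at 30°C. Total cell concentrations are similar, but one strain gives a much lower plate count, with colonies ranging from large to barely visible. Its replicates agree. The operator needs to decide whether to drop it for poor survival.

**Possible cause:** Some survivors have yet to form visible colonies. Cells stressed by their product can resume growth days apart, and the delay varies even among related strains. A fixed reading time penalizes a slow strain, which may really have the most survivors. Mixed colony sizes are a clue. Replicates agree because they share the bias.

**Remedy:**

1. Retain all dilutions of every strain, and dot each colony on the plate base.
2. Hold the plates at room temperature, protected from drying, beside uninoculated plates that will reveal contamination.
3. Add newly visible colonies to the tally each day. Allow at least five days, and finish only after every strain has gained none for two days running.
4. From plates ending with about 30–300 colonies, calculate CFU/mL = colonies / (mL plated × dilution fraction). Divide by total cells/mL and compare strains on that value.

**Caution:** Slow strains can also survive poorly, so await the final tally. The five-day guide has little evidence behind it, and your daily record will show what this organism needs.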